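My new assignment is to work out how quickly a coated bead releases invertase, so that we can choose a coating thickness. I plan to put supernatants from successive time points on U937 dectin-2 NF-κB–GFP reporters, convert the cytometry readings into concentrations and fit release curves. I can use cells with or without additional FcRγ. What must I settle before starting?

Fluorescence identifies a concentration only as well as the GFP distributions at different concentrations separate. Added FcRγ makes these cells brighter and more sensitive, yet raises background and removes almost half their dose information. Picking by EC50 would blur my release curves.

I'll first run ten standards, counting zero, on roughly 100,000 cells per line. From binned fluorescence I'll compute H(dose) + H(GFP) − H(dose, GFP), where H is Shannon entropy, and maximize over dose probabilities for channel capacity. After extrapolating subsamples of size N to 1/N = 0, I'll put my supernatants on the higher-capacity line.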